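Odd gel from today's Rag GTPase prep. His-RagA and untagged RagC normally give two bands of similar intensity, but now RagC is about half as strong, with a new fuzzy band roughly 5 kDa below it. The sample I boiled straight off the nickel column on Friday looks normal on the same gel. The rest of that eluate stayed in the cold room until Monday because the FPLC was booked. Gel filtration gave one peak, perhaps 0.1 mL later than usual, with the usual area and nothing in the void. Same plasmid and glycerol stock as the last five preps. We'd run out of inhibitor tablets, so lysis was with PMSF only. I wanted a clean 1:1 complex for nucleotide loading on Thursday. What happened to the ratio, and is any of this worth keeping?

RagC was almost certainly clipped by a protease over the weekend. Friday's sample shows that it eluted intact, and the new band accounts for the loss. PMSF decays within hours in water and misses metalloproteases. Your gel filtration suggests you still have a folded 1:1 complex, with about half the RagC missing a flexible end, plausibly its disordered N terminus.

It's worth keeping for pilot loading experiments. Add inhibitors today, take a gel sample, and snap-freeze aliquots in 10% glycerol so that clipping stops. Another sizing run won't separate the two forms. Check that the two RagC bands together roughly match Friday's band relative to RagA. Intact mass would help locate the cut, and if only a tail is missing, nucleotide binding will probably be normal.

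For quantitative work on Thursday, use an earlier intact batch or start a fresh culture now. Borrow inhibitor tablets, or add leupeptin, pepstatin and E-64 alongside fresh PMSF. Wash the nickel resin with about 20 column volumes containing 20 to 30 mM imidazole, and book the FPLC for the same day. If it's unavailable, desalt and freeze the eluate. Should clipping recur, add an anion exchange step.

Whichever batch you use, run a gel before and after loading, since a warm incubation speeds up any remaining protease.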